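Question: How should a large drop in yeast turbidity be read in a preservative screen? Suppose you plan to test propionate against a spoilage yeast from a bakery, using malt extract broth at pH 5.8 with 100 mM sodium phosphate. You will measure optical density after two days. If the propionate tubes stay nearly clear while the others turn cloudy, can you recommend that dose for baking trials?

Each reading reflects propionate and buffer acting together, so cloudy controls only show that phosphate is tolerated alone. In one *C. difficile* strain near this pH, otherwise harmless 100 mM phosphate turns partial propionate inhibition into nearly complete inhibition. Your yeast may or may not respond likewise.

To check, grow it with and without propionate in 0, 10, 50 and 100 mM phosphate, comparing within each level and logging initial and final pH. If growth is normal without propionate and inhibition stays constant, keep the buffer. If inhibition varies beyond what pH explains, retest in a weaker or different buffer before recommending a dose.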